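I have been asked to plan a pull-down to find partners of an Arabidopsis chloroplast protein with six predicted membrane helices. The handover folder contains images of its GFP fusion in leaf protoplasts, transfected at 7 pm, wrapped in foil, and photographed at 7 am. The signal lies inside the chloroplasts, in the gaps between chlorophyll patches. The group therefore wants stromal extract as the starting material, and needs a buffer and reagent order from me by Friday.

My choice of extract rests entirely on cells that spent the night in foil. Without light, a thylakoid protein can be imported and then remain in the stroma. If that happened here, I would be throwing away the membranes that hold its real partners.

Before ordering, I need another transfection. I will use plants on a reversed 12-hour light, 12-hour dark cycle so that overnight is their daytime. The washed cells will go into two plates of W5 for 12 hours at 22 °C, one under growth lights and one wrapped. Both conditions need a soluble stromal control and a co-transfected inner envelope marker, since poor chlorophyll overlap could also mean envelope. I will correlate GFP with chlorophyll and with the envelope marker in about 16 cells each.

If light brings the chlorophyll correlation from around zero to roughly 0.7 while the stromal control stays put, I will plan around solubilized thylakoids. If the plates agree, the old incubation was adequate. I cannot predict which, because light dependence is not established for thylakoid proteins generally.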